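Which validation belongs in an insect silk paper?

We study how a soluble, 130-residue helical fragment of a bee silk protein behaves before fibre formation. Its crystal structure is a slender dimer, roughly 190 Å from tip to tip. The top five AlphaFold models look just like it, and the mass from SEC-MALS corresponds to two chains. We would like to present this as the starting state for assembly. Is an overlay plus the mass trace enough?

Best answer: An overlay and a mass trace are the customary evidence, but both could look perfect even if your dissolved fragment were half that long. Each chain might bend into a hairpin and pair into a four-helix bundle. MALS would still count two chains, while prediction and crystallisation could both prefer an extended packing of similar energy. How often this happens is unknown, so check your own sample.

Add small-angle X-ray scattering with inline size exclusion. Choose a loading at which the dimer predominates, after checking mass across a tenfold concentration series. This matters for silk, because mixtures invalidate the thickness guides.

Transform the intensities I(q) into the distance distribution and see whether it ends nearer 190 Å or 95 Å. Then obtain the cross-sectional radius from ln[qI(q)] = constant − q²Rc²/2, keeping to linear data with qRc below about 1.3. Expect 8–9 Å for two helices and 10–14 Å for four.

A short, thick particle points to folded-back chains as your starting state. Publish both dimensions, with whole-curve fits and residuals for complete extended and hairpin models.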